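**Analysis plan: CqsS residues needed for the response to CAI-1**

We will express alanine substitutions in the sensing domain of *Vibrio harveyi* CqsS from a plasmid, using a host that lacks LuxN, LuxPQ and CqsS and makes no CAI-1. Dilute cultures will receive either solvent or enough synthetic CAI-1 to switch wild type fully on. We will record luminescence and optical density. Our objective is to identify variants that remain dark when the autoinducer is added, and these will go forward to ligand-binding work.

Luminescence will be the deciding measurement. It would be inadequate if we meant to infer intact kinase activity from normal repression, because plasmid-borne variants such as H324A keep cells fully dark while autophosphorylating poorly in vitro. That inference requires a direct assay of purified protein. Our hits, however, are defined by staying dark after CAI-1 is added, when wild type becomes bright. The reporter detects this behavior, as it does for W33F and F158A, and the call does not depend on how strong the kinase is.

The analysis will proceed as follows.

1. Each plate will carry wild type, empty vector, W33F and medium blanks. Each variant will be grown from three independent colonies, and each culture will be split between solvent and CAI-1.
2. We will subtract the blanks and divide luminescence by optical density, comparing wells at similar densities so that poor growth is not mistaken for repression.
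3. A plate will be accepted if wild type is dark in solvent and bright in CAI-1, empty vector is bright in both, and W33F is dark in both.
4. For each culture, we will calculate induction as normalized light with CAI-1 divided by normalized light with solvent.
5. A variant will count as a hit if it represses light in solvent and its induction stays near that of W33F in all replicates. Intermediate responders will be retested across a range of CAI-1 concentrations.
6. Variants that are bright in both conditions will be listed separately and checked by immunoblot, since a missing receptor and a dead kinase both produce that pattern.
7. Hit plasmids will be sequenced and retested in fresh host cells.

Variants that respond normally will be described simply as responsive to CAI-1 at this dose. No radiolabel assay is needed for this objective, so confirmed hits will pass straight to the binding experiments.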